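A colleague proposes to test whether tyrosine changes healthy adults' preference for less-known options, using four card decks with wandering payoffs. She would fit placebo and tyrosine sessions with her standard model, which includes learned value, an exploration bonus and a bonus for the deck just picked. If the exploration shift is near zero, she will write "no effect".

That null would depend on the model. In healthy adults on this task, a previous-choice bonus gives roughly zero, whereas a better-fitting decaying choice trace gives a borderline decrease.

Refit, changing only the repetition term. Start each deck's trace H at zero each session and update H ← H + α(chosen − H), with chosen coded 1 or 0 and α estimated between 0 and 1.

If the estimates differ, fit both models to simulations with known exploration and repetition shifts. Adopt the trace estimate if that model separates them and wins on leave-one-out prediction of her data. Failing that, publish both.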